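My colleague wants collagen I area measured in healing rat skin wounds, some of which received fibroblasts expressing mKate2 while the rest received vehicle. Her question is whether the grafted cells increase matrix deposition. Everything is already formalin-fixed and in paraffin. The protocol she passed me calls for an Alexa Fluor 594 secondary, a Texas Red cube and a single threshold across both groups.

Only the grafted wounds contain mKate2, and that matters because its own fluorescence can survive paraffin processing. The cube would collect those cells along with the dye, giving an apparent collagen gain in exactly the group where she hopes for one.

I'll switch to Alexa Fluor 647. Since survival in skin is only plausible, I'll first mount dewaxed sections with just DAPI and compare grafted and vehicle wounds at identical settings in both channels. Extra red cell bodies would indicate reporter. Without antibodies, the graft must score near zero in my collagen channel.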